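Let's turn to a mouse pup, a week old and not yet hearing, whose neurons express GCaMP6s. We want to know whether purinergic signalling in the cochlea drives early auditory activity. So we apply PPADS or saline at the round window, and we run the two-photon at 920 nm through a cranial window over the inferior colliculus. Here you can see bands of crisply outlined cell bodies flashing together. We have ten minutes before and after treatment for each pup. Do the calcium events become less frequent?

Ask yourselves where the light is coming from. If we were imaging the cochlear epithelium, particularly after damaging it, we would have a problem. That tissue can brighten with no indicator at all, probably as its supporting cells shrink. The glow lasts around a minute and PPADS reduces it, so you would need indicator-negative cochleas, treated identically, before calling it calcium.

But our objective is over the midbrain. None of the light we collect passes through the cochlea, so its optics cannot affect these movies. We can read the flashes as neuronal calcium events and carry on.

Correct for motion, outline the cell bodies and subtract the surrounding neuropil contribution. Take each cell's quiet periods as F₀ and compute (F − F₀)/F₀. Count the transients that rise three standard deviations above baseline and come back down. Now work out the change in events per minute for each pup, and compare PPADS with saline. If the rate drops further with the drug, you have evidence that cochlear purinergic signalling helps drive this activity.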